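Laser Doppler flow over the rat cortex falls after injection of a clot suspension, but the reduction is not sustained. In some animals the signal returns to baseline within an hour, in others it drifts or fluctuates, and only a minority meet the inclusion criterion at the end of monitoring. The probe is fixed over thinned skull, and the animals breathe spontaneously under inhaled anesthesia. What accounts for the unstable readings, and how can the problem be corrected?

Most likely the occlusion itself is transient. Small clot fragments break up, move distally or lyse, and collaterals restore cortical flow. Anesthesia and probe artifacts probably add the drift.

1. Unstable emboli produce a sustained or stepwise recovery on the injected side only. For lasting territorial ischemia, use a single fibrin-rich clot, typically formed in PE-50 tubing for two hours at room temperature and stored overnight at 4°C, delivered by catheter at the middle cerebral artery origin. Ligate the pterygopalatine artery and standardize carotid clamp release.
2. Changing blood pressure or carbon dioxide moves both hemispheres together. Hold temperature at 37°C and isoflurane near 1.5%, and aim for a PaCO2 of 35 to 45 mmHg, ventilating if necessary.
3. Probe movement or drying bone causes jumps or local drift. Glue the holder about 2 mm posterior and 5 mm lateral to bregma, avoid large vessels, keep the bone moist and require ten stable baseline minutes.

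To separate these quickly, record both hemispheres and arterial pressure in two or three rats, plus a vehicle-injected sham.

If you want scattered microemboli, a sustained drop is the wrong inclusion criterion, because one probe samples only about a cubic millimeter. Use the initial dip to confirm delivery and verify injury by MRI or histology. If clot composition doesn't matter, microspheres or a filament give more dependable occlusion.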